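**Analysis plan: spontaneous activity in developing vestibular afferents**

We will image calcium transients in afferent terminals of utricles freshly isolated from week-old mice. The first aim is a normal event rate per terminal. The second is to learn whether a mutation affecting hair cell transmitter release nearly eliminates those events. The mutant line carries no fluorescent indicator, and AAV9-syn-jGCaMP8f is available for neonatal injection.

Use a transgenic reporter for the normal rate, and reserve the virus for the mutant comparison. In cochlear afferents of live pre-hearing mice, this virus yields on the order of a tenth as many detected transients as transgenic GCaMP6. That is a coarse estimate across lines, and it may not carry over to isolated utricles, but it is reason enough to avoid an unchecked viral baseline.

1. Breed Snap25-GCaMP6s pups and confirm that their utricular terminals are labelled. Record each field for at least five minutes, divide each terminal's count by recording time, and summarise by animal.

2. Inject mutants and control littermates identically at P1–P2. Confirm labelling in both groups and clear activity in controls before interpreting mutant silence. Draw conclusions only about near-complete loss.

3. Before quoting any viral rate, plot it against each terminal's baseline brightness and noise. Small events lost through weak expression are the likeliest explanation for the cochlear gap, though still a hypothesis.

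4. Image a few age-matched viral and transgenic preparations with identical settings. Analyse them with and without any minimum duration, such as 200 ms, which could exclude fast jGCaMP8f signals. Accept matching rates only if the added events clearly exceed noise.

5. If only dim terminals fall short, try stronger labelling. If bright ones do too, add injection and strain controls, since real activity may differ.

Is the transgenic reporter certain to deliver the true rate? No. Even in the cochlea, where it gives many more detections, the proportion it captures is unknown, and its advantage in the utricle needs the check in step 4. It is still the better starting point. We will breed it for the first aim, report detected rates, and begin matched injections for the second.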